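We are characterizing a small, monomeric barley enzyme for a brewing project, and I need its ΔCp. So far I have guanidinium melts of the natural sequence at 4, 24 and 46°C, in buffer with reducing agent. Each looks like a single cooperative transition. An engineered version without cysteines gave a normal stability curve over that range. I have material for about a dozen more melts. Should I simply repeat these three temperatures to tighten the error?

A quick fit could give you a ΔCp that is precise but too small, with nothing in the residuals to warn you. Three temperatures always satisfy a three-parameter curve, so a high value at 4°C would just be absorbed as gentler curvature.

Such values can occur. In wild-type E. coli RNase H, apparent ΔG stops falling below 15°C despite reducing agent, while the cysteine-free form behaves normally. A design like yours would lose about a quarter of ΔCp there. This is established for only that protein and its mechanism is unknown, so yours may deviate differently or not at all. Here is how to find out.

1. Spend the remaining natural-sequence protein on duplicates at 10, 16, 32 and 39°C and on repeats of your existing temperatures.

2. Give cold tubes a full night or longer. Should warm tubes aggregate, cut their incubation and verify that midpoints at different times match to about 0.1 M.

3. Hold back 4 and 10°C, and fit the rest to ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)]. Temperatures are in kelvin, Ts marks maximum stability, and ΔHs is the unfolding enthalpy at Ts.

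4. Compare the withheld values with the extrapolation, which is the step that matters most. If they miss systematically by more than replicate and prediction uncertainty allow, omit that range and say so. A plateau makes ΔCp grow and then settle as the cutoff moves up. If they agree, include them, since they constrain ΔCp strongly.

5. Add Tm as a zero-ΔG point only if heating is reversible, for instance with 80% or more of the CD signal recovered.

6. Resample replicates within each temperature and refit to obtain an interval. Resampling misses model bias, so examine residuals too, and list ΔCp for each cutoff.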